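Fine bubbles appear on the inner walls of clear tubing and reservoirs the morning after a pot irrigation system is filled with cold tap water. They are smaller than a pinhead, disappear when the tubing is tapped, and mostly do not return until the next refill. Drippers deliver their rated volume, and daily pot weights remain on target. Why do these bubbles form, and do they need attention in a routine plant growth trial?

The bubbles are dissolved air coming out of the tap water, and they need no attention in your trial. Cold water holds more gas than warm water, and mains pressure can keep extra gas in solution. As the water stands and warms overnight, the excess collects at tiny scratches on the tubing and reservoir walls, just as it does in a glass of water left by the bed.

Everything you describe fits. Tapping dislodges the bubbles, and few return because the water has already shed its surplus gas. The next refill brings a fresh supply. They will not harm the plants, and your dripper volumes and pot weights show that the right amount of water is arriving.

If you would like fewer of them, either of these is enough:

- Let the water stand for about a day at growing-room temperature in a loosely covered container before filling the system. This also spares the roots a cold drink.
- Tap the lines the morning after a refill, then run them briefly with the far end open, draining away from the pots.

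The only time to act is if air gathers into long pockets at high points, a pump loses its prime, or pots on one line begin to fall below their target weight. In that case, flush the line and collect the output from a few drippers over a timed run. Air that keeps returning between refills, especially while a pump is running, usually means a loose fitting on the suction side or a low reservoir.

Otherwise, carry on with your usual refills and daily weighing, which will show any delivery problem that matters.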